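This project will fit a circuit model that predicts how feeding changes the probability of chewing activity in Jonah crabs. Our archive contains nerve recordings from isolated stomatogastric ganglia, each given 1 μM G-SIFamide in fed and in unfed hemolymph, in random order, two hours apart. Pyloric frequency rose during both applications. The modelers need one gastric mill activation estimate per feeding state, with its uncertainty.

Calibration will use first applications only, grouped by feeding state. That initial exposure desensitizes gastric mill activation for hours, although the pyloric response survives. Including second applications would roughly halve both estimates and their difference, despite the randomized order.

After omitting the opening minute, we will score four 200-second windows for inferior cardiac bursts of one second or longer, accompanied by pyloric pauses and coordinated gastric firing. Lateral and dorsal gastric neurons need not alternate. The modelers will receive each group's mean rhythmic fraction, with intervals obtained by resampling whole ganglia.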